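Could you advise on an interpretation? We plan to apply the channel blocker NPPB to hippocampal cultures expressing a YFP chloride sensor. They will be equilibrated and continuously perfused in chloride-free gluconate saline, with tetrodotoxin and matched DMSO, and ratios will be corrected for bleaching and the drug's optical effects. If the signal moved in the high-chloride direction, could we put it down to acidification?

A blocker that seems to increase what it should reduce always makes me ask what else it has changed. Closing one route while strengthening the push through others can produce a real increase that gets dismissed as an artefact. In ordinary saline, NPPB depolarizes these neurons and can raise their chloride, probably by driving it through pathways left open.

That explanation needs a supply of chloride outside the cell, though, and your bath has none. Continuous perfusion will also carry off any that leaks out. However far the membrane depolarizes, it cannot draw in an ion that isn't there.

You can therefore take the usual reading. Protons quench YFP much as chloride does, and you will already have accounted for solvent and optical effects. Measure the shift against vehicle and report it as probable acidification.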